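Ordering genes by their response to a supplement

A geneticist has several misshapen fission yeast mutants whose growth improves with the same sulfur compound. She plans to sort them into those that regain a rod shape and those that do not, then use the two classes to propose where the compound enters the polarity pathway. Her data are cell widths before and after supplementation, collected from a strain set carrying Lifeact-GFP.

A mutant can land in the unresponsive class because Lifeact has already partly repaired its shape. How widely this happens is unknown, so check each strain before drawing the pathway. Measure untagged and tagged versions, with and without supplement, beside matching wild types. Wherever the tag changes starting width or the narrowing on treatment, classify from untagged cells. Retest nonresponders after deleting an enzyme that degrades the compound, including untreated double mutants. A response may then emerge. Stronger growth rescue points to the intact compound, whereas needing more suggests that its breakdown products feed the cells.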